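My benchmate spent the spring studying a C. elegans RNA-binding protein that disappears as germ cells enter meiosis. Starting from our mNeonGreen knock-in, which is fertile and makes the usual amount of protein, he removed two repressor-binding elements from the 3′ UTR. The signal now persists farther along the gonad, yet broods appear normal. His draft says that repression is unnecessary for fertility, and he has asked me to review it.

Make the same deletion in untagged worms, and judge fertility there. This requires new injections, since the tag lies too close to the edit to be crossed away.

The draft assumes that extra fusion protein is as potent as extra native protein. However, a mildly impaired fusion can support fertility, accumulate normally, and still fall short of causing harm when overproduced. Neither check on the starting strain excludes that.

Keep the images, because they answer the expression question. Subtract background and divide mutant signal by that of the tagged parent, using the same gonad region and age. Use RT-qPCR to see whether the deletion affects mRNA similarly with and without the tag. Then count broods and grade gonad defects in both mutants and both parents together. If derepression is similar but the untagged mutant fares worse, suspect the tag.

Evidence for such masking is narrow, and this fusion may be fine. Even if the untagged mutant is fertile, though, hold back the word "unnecessary" until you have removed a parallel repressor and compared the combination with that repressor mutant alone.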